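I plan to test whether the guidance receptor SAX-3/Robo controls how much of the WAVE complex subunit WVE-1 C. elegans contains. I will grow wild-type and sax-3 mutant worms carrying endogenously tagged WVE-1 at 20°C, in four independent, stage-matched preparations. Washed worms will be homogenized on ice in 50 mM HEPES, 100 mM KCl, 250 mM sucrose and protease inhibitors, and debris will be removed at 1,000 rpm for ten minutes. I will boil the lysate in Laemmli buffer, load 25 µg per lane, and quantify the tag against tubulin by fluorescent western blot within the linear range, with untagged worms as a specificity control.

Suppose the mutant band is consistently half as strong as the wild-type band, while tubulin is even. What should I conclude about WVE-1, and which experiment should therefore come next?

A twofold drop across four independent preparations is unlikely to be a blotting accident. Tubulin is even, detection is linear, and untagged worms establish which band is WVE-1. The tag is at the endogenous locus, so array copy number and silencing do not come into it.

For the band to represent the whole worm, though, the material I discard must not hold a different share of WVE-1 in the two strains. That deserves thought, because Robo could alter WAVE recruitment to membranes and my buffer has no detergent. What could settle in such a gentle spin? Small vesicles should stay suspended, but large pieces of membrane and cortex, nuclei and unbroken tissue can come down with whatever is bound to them. Nothing in my design measures how much WVE-1 goes with them. If wild type lost a fifth and the mutant three fifths, identical totals would give exactly the halved band I see. Tubulin largely depolymerizes on ice and would stay even, and a consistent shift would recur in all four preparations.

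So far I can conclude only that the mutant has less WVE-1 in the cleared supernatant. It may contain less overall, or it may put more into the pellet.

Next I will boil matched whole worms directly in SDS sample buffer and blot them without clearing. Alongside, I will repeat my usual spin, resuspend the pellet to the supernatant's volume and load equal volumes of each. Equal totals with a richer mutant pellet would indicate redistribution. Only a lower total would justify moving on to synthesis or degradation.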